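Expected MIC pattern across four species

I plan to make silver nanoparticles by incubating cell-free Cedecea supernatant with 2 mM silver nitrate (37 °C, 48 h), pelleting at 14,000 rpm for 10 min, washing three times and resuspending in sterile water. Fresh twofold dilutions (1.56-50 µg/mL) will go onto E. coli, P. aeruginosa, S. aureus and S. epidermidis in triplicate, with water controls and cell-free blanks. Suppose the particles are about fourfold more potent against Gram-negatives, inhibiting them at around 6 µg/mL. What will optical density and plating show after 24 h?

Blank-corrected optical density should stay near zero from 6.25 µg/mL upwards for E. coli and P. aeruginosa, and from about 25 µg/mL for both staphylococci. Lower concentrations and water controls will be turbid and give heavy growth on plates. Wells at the MIC will give far fewer colonies but may contain survivors. Killing of 99.9% typically needs the MIC or one to two dilutions more, so roughly 6.25-25 µg/mL for the Gram-negatives and 25-50 µg/mL or above for the staphylococci.

Could dissolved silver in the stock account for this? The reaction starts with about 216 µg/mL silver, and three washes, each leaving perhaps 5% of the liquid, reduce that to roughly 0.03 µg/mL before further dilution. Even if a few percent of the particles dissolved in the stock, that would add only about 0.2 µg/mL at the lower MIC, below the few µg/mL usually needed in broth. Ion release during incubation is part of how the particles work, so the fourfold pattern can be credited to them.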